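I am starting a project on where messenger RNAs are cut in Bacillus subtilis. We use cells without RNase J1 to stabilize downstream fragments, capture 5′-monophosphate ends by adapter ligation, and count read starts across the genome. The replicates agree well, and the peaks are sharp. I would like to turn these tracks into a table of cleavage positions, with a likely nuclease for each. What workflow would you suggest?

Sort the sites by end chemistry before assigning coordinates. RNases Y and III leave monophosphates, so their peaks normally mark +1, the first nucleotide after the cut. EndoA and the glmS ribozyme leave unligatable hydroxyls. Those products appear after an unidentified activity trims off two nucleotides and exposes a monophosphate, giving a peak at +3 and sometimes others beyond it. Reading every peak literally would misplace these cuts and suggest the wrong enzymes.

Collect two more datasets. Map 5′ ends regardless of phosphorylation, using end-enriched sequencing with cDNA circularization. Also map 3′ ends in dephosphorylated RNA from a strain missing all four known 3′ exonucleases.

Where your peak directly adjoins the upstream 3′ end, keep its coordinate. Where only the circularization end adjoins it, and your peak lies 2 nt further on, record a probable trimmed hydroxyl end and use the circularization coordinate. Confirm enzyme assignments with deletion strains, correcting for local RNA abundance.

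Avoid shifting the whole table. Beyond glmS and many EndoA sites, the offset needs checking individually.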